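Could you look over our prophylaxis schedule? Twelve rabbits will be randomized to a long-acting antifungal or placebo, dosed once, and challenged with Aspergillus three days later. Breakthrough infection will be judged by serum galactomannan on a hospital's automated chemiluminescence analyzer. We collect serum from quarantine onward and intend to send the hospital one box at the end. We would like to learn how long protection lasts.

Send the quarantine sera now, and get results before allocating any rabbit. Some uninfected rabbits have persistently high galactomannan, which you would mistake for breakthrough. Subtracting that background is unreliable, and by the final shipment replacement is impossible.

Preset a cutoff from the analyzer's clinical threshold, checked against uninfected rabbits. Confirm positives with fresh blood and replace persistent ones. Read repeat tests just before randomization and within a day before challenge. Later samples can travel together.

How often this happens is poorly established, so size your reserves from the first results.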